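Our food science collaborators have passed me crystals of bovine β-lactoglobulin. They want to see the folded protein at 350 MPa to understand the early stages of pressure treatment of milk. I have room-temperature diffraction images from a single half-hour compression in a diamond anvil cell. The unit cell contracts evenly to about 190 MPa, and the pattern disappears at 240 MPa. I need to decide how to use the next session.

Diffraction needs molecules in register, so a crystal can go blank simply because they change conformation out of step. Switching together seems to be slow, and waiting at 350 MPa may come too late.

I'll therefore give a new crystal 12–16 hours at 160 MPa, two-thirds of where the pattern vanished, even if it weakens there. Then I'll confirm the pressure and raise it in stages, watching the spots. Whether this transfers to a milk protein is uncertain. If unfolding caused the loss, the hold is unlikely to rescue it.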